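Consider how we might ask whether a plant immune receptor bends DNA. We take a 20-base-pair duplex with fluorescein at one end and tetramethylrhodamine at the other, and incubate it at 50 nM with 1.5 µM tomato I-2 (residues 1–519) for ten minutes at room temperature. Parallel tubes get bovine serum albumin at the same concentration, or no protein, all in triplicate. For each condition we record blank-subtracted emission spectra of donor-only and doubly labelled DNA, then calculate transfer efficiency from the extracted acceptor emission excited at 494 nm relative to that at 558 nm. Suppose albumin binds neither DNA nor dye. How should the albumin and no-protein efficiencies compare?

We expect the two efficiencies to match, because a protein that binds neither DNA nor dye leaves the distance between the fluorophores unchanged. We might wonder whether albumin could act indirectly, by crowding the duplex or adding background light. However, 1.5 µM albumin is only about 0.1 mg/mL, hundreds of times below the concentrations at which crowding matters. It absorbs negligibly at 494 and 558 nm, and blank subtraction deals with its slight background. Even if it keeps a little more DNA off the tube walls, our ratio to directly excited acceptor cancels differences in duplex concentration. We should therefore find the same transfer efficiency with albumin as without protein, within the scatter of our triplicates.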